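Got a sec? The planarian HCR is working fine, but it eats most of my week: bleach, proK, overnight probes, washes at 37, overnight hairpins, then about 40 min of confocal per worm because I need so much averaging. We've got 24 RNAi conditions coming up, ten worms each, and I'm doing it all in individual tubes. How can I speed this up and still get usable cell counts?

Tackle the imaging first, because 240 worms at 40 minutes each is 160 confocal hours. Counting needs far less image quality than a figure does. Try 0.5 to 0.7 µm pixels at 20×, 2 µm steps, bidirectional scanning, a pinhole of 1.5 Airy units and little or no averaging. Unless you need totals or the cells are rare, image two or three anatomically matched fields and report cells per tissue volume. Five minutes per worm would bring you down to 20 hours.

Heavy averaging also suggests there is signal to gain. After bleaching, replace proK with DEEP-Clear S1 (THEED, Triton X-100 and urea) for 30 minutes at 37 °C, then wash in 5× SSCT. It brightens cells as well as improving penetration. Do the four 30-minute probe washes at room temperature, which can give about threefold more signal. With these changes, two hours in 10 nM probe at 37 °C should be enough, saving a day, but keep the hairpins overnight. Also try adding probe pairs if you have fewer than about 20, and moving your main target to 647, where worms autofluoresce less.

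At the bench, replace the tubes with mesh-bottomed baskets in 24-well plates, with one condition's ten worms per basket. Washing then means moving baskets into a prefilled plate. About 300 to 500 µL per well should cover them, and sealing the plate prevents overnight evaporation. Fix worms as each condition is ready, bank them in methanol at −20 °C, and stain in two or three batches, each with its own control RNAi. Mount each condition on one slide, in the same orientation, and let a saved position list run unattended.

Before committing, pilot the new staining beside the old, since gains may vary with transcript and worm size. Cooler washes are less stringent, so include no-probe worms and a biological negative, such as irradiated worms for stem cell markers. Then image five stained worms the old way and the fast way, including a knockdown with weak signal, and count the same regions with Cellpose or your usual method. If the counts agree within about 10% and the knockdown effect holds, lock the settings. If dim cells disappear, restore two-line averaging first.

A spinning disk is worth borrowing if you need whole-animal counts. If you only need to know which conditions change overall abundance, screen by qPCR and save HCR for the hits.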